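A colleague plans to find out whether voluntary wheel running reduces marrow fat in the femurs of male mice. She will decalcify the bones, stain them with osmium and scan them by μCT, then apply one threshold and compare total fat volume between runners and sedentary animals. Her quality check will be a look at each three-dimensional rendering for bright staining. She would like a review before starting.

The plan needs a check of the bone wall. In mouse tibiae prepared this way, the proximal cortex sometimes ruptures, and those bones read low for proximal and total fat while distal fat shows no detectable loss. A bright patch in a rendering therefore cannot vouch for the whole bone. The low readings are established in tibiae from females with drug-expanded fat, so she must find out whether her male femurs behave similarly. If they do, uneven breakage could imitate or conceal an effect of running.

She should code the scans and, before thresholding, search the cross-sections at a contrast that reveals the decalcified cortex. Only a true break counts, and neither a vessel channel nor weak staining is one. She should then tally breaks by group, batch and handling, and compare broken with unbroken femurs region by region within each group. She cannot assume that the distal femur is spared as the distal tibia is.

I recommend proceeding with that addition, using intact femurs for totals and affected regions, and presenting the full set beside them.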